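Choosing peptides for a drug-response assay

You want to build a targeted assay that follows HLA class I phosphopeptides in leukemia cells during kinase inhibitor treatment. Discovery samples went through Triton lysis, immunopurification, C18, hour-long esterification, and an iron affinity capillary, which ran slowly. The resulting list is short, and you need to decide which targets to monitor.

**Likely cause:** Preparation may have hidden good targets. C18 can lose polar peptides and concentrate detergent that suppresses ionization.

**Remedy:** Repeat discovery using a hydrophilic interaction (HILIC) tip. Bind and rinse in 90% acetonitrile with 20 mM ammonium formate (pH 3), then recover in 50% acetonitrile with 0.2% acetic acid. Slow flow suggests DNA, so supplement the lysis buffer with 100 U/mL Benzonase and 2 mM MgCl₂. Cut esterification to two 15-minute rounds to reduce by-products.

**Check:** Confirm recovery of phosphopeptide standards added before cleanup, since gains vary.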